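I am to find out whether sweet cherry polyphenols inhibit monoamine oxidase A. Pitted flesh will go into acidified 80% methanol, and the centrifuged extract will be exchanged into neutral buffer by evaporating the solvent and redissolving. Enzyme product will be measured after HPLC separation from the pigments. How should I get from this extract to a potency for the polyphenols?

The obvious worry is the red colour, but the HPLC step keeps it out of my readout.

What bothers me more is naming a bulk effect after one ingredient. Whatever survives the same preparation can add to the signal, and a blank won't contain it. Virologists meet this when they count pelleted Gag protein as non-infectious virus-like particles: a mutant that builds none can still give a strong band, probably from membrane fragments that sediment too.

My stowaway could be protein, which would flatter the polyphenols. Apple flesh extracted this way keeps thaumatin-like protein, running near 33 kDa, and that fraction inhibits my enzyme. For cherry I can only suspect it.

So I'll first load extract from 20–35 mg of flesh on a reducing 15% SDS gel and stain with Coomassie. If there's a band, I'll separate on Superdex 75, collecting well past one column volume because polyphenols stick. I'll assay crude extract and protein too, but take polyphenol potency only from band-free pools with remeasured phenolics.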